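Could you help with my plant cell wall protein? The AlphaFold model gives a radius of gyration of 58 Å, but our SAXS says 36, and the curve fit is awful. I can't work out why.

My best bet is that your protein has disordered regions, which AlphaFold draws as wide, arbitrary loops that inflate the radius of gyration. Many wall proteins have long Pro/Ser-rich stretches that behave this way. Colour the model by pLDDT and inspect the PAE plot, then consider these causes in order:

1. Flexible regions are too extended. If long stretches score below 50, keep the confident domains rigid, generate about 10,000 conformers and fit an ensemble with EOM. BilboMD is a good alternative.
2. The domains are misplaced. Confident domains with high PAE between them have no reliable relative position. Refine them against the curve with CORAL or MultiFoXS.
3. The model and sample differ. Remove any signal peptide, propeptide or GPI signal absent from the mature protein. If yours is glycosylated, add the glycans, which can strongly affect the fit.
4. The SAXS value is too low. Check that the Guinier region is linear (qRg below about 1.1 for flexible proteins) and agrees with P(r). A low molecular mass suggests proteolysis, so run a gel. If Rg falls with increasing concentration, extrapolate to zero or use SEC-SAXS.

A dimensionless Kratky plot is the quickest experimental check. A bell peaking near 1.1 at qRg of 1.73 indicates a compact particle and favours rigid-body refinement, while a plateau or rise calls for an ensemble. If the particle looks compact but the model's loops are long glycine-rich repeats, check their alignment coverage, since ColabFold's default search can leave such repeats almost unaligned and predicted as coil. If coverage is thin, rerun with a Jackhmmer alignment and test any new fold against your curve.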